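Milling a drug with cyclodextrin is meant to tuck it inside a soluble carrier. A fragile drug can be partly lost instead, probably through heat and shear, while thermal, diffraction and infrared tests all suggest success. None measures how much intact drug remains. In general, tests that cannot tell the same two states apart will agree whichever state you have.

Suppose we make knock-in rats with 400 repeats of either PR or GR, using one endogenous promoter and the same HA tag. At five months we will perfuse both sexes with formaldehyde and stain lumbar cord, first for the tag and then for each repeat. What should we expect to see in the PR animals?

Ask which two states these tests would confuse. Any stain gives a blank both when its target is absent and when too little is accessible, so changing antibodies may leave the ambiguity intact. The powder tests make missing drug seem present. Our stains would err the opposite way, and we might write off an expressing line as silent.

In mice of this design, long polyPR can go undetected by both antibodies even though polyGR stains clearly, and even though short, overexpressed polyPR is visibly nuclear. Nobody knows why. I would suspect the same of rats, but we must check.

Reserve some animals for unfixed tissue. Compare the lines by quantitative RT-PCR, priming across an upstream exon junction and within the tag. Extract protein in RIPA buffer with 2% SDS, sonicate, and test the cleared lysate in a polyPR sandwich immunoassay beside wild-type and GR samples. If the rats behave like mice, those assays should be positive even where sections are blank.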